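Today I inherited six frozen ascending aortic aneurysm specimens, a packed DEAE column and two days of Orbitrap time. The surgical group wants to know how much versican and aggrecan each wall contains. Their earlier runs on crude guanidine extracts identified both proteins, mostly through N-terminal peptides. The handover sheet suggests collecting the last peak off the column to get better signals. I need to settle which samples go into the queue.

I should first ask what that last peak selects. It collects molecules with glycosaminoglycan chains. Aneurysmal wall is proteolytically remodelled, so much of the N-terminal G1 may be on chainless pieces like versikine, which elute sooner. I therefore expect less G1 signal there than in the crude extract.

Could a cleaner background rescue it? Probably not, as the peak remains complex and proteoglycans gain only around threefold. With equal loads and similar response, my signal changes by f/p, the recovery of peptide-bearing molecules over the recovery of all protein. If I kept 12% of the protein and 4% of G1, I would have a third of the signal.

So the unfractionated extract goes into the queue for total extractable G1. I'll dialyse into buffer with 150 mM NaCl, pH 7.5, and set that aliquot aside first. From the gradient I'll save the flow-through, the early peak at about 250–600 mM and the late peak at 650–900 mM, placing the cuts by A280 and dimethylmethylene blue. Every sample gets the same deglycosylation and trypsin digestion.

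Whole-protein totals could look flat while G1 drops and G3 climbs. I'll instead add up intensities in 50-residue windows and draw log2(late/extract) over the domain map, expecting little coverage in the attachment regions. Fractions share donors, so I'll use repeated-measures ANOVA with Bonferroni correction.

For chain-bearing forms, I'll examine late-peak G3 beside G1 and list them separately. I can't call G3 intact protein, since C-terminal fragments carry it too.

A blot will tell fragment separation from column failure. Versikine should favour the extract and early peak, and large versican, biglycan and decorin the late peak.

These expectations rest on little patient material, and the G3 gain is especially uncertain. I'll pilot two specimens before committing the rest.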